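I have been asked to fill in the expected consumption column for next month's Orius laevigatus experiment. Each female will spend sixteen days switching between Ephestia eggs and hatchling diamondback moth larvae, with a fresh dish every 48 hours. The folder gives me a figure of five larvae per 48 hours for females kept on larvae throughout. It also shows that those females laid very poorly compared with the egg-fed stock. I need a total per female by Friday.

My first thought is four larval periods times five, making twenty. But that five describes females that never had a decent meal. Mine will usually arrive full of eggs, and can probably coast until the next serving. Having only larvae in the dish won't make them eat like the undernourished ones.

I'll use r × B, with B = 5 and r about 0.3. That gives 1.5 larvae per period and six in total. A female on larvae throughout would take forty, so mine get about 15% of her intake despite spending half their time with larvae.

I mustn't cut the rearing order to six, though. If I offer ten per dish in every larval treatment, each alternating female needs forty.

How far do I trust 0.3? It is borrowed from one predator and food combination, so I'll pilot three cycles beside a larvae-only group, starting half the alternating females on each food. I'll count survivors at each change, log deaths and subtract losses from bug-free dishes. Adding eggs alternating with no prey will show whether the larvae contribute much nutrition at all.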